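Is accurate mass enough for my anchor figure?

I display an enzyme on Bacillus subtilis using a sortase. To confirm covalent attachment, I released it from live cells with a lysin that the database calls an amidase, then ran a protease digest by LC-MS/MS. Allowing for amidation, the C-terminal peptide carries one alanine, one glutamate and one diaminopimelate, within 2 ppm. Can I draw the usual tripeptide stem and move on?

A tetrapeptide stem missing its first alanine has exactly the formula of an untrimmed tripeptide, so mass accuracy cannot separate them. Your lysin may cut somewhere its annotation does not predict, and live cells contribute hydrolases. Intact C. difficile treated with the presumed amidase CD27L can yield stems starting at D-Glu, although your system may differ.

Search both forms and inspect the fragments. Glu loss (129.043 Da) with Ala retained, together with an 89.048 Da loss, puts Glu first and Ala last. Losses of 71.037 and 200.080 Da support your drawing. Require several ions that the protein's own residues cannot explain.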